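Anyone blotting for phosphorylated AKT would assume that total AKT makes a steady reference. I read that long treatment with ATP-competitive inhibitors can lower this kinase's total, for unknown reasons, inflating the phosphorylated-to-total ratio. What I take from this is that a close relative of the signal may share its sensitivities.

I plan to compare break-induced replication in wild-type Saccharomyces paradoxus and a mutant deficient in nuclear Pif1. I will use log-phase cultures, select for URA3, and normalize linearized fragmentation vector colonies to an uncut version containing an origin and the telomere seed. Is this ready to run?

My reference is also a close relative of my signal, and if the manipulation lowers it, the quotient rises. The mutation corresponds to the inhibitor and the circle to total AKT, so I could overestimate repair and miss a defect.

In S. cerevisiae pif1-m2, a seed-bearing circle can yield nothing even though it requires no repair, probably owing to the seed. The evidence is narrow, and for my species this is only a suspicion. I'll first pilot 100 ng each of my circle and a seed-free URA3 CEN/ARS plasmid in both strains. Similar relative yields would clear my circle. If it drops specifically in the mutant, I'll use the seed-free plasmid throughout, including wild type, because switching controls shifts the ratios.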